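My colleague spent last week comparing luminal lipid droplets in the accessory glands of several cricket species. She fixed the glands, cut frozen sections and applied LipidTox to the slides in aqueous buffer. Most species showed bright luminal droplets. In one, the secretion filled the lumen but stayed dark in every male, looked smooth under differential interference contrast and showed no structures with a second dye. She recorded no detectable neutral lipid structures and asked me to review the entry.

Her entry is sound. A dark lumen becomes ambiguous when dye is applied to an intact gland, because it must cross a wall that may admit it in some species and exclude it in others. Such a negative stays unknown until glands are opened and restained.

She applied the dye to sections, so the secretion was already exposed at the cut face. No wall stood between the stain and its target, and puncturing additional glands would add nothing.

The ordinary checks are therefore enough, and she has made them. Secretion remained on the slide, so she was not imaging an empty space. Droplets in the other species show that the stain worked and that such structures survive her processing. The smooth appearance and the second dye both agree with the lipid stain.

She should code the trait as absent and continue with the comparison, stating in her methods that staining followed sectioning. I would keep her wording as it is, since these observations do not exclude polar or finely dispersed lipid.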